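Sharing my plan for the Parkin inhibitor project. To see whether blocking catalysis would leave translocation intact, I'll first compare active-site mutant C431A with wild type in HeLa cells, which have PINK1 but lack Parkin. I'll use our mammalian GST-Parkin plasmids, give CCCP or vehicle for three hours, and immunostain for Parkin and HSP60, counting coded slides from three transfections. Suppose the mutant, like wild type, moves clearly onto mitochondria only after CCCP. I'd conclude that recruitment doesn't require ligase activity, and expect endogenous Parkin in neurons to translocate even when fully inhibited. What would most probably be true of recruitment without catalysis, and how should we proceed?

My first concern would be residual ligase activity, but C431A removes the cysteine that carries ubiquitin, and HeLa cells have no endogenous Parkin to supply that activity. Vehicle controls and coded slides make spontaneous aggregation and scoring bias unlikely explanations. I would believe that this fusion protein moves without catalysis.

Would neuronal Parkin do the same? PINK1 phosphorylates ubiquitin already on the outer membrane, and Parkin binds that phosphoubiquitin. Active Parkin then attaches more ubiquitin, which PINK1 phosphorylates, creating more docking sites. Initial binding therefore needs no catalysis, but conspicuous accumulation normally depends on this feedback. A dead enzyme that accumulates like wild type makes me wonder what is compensating.

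Both constructs carry GST, which endogenous Parkin lacks, and GST dimerises. A dimer has two phosphoubiquitin binding sites and could hold on to a sparse signal that a monomer would quickly leave. A bulky tag beside the ubiquitin-like domain may also loosen autoinhibition. Sharing the tag does not cancel its effect, because wild type can build its own docking sites while the mutant could depend entirely on that extra grip. The vehicle control would still look clean, since phosphoubiquitin accumulates only after depolarisation. Overexpression and three hours of CCCP could further hide a kinetic defect.

I therefore think it likely that fully inhibited endogenous Parkin would show weak, delayed or undetectable translocation, with some initial binding preserved. I am fairly confident of that, though less sure that GST dimerisation would be the precise explanation for the mutant's behaviour.

Before drawing the conclusion, I would repeat the comparison with untagged wild type and C431A at matched, low expression, alongside the GST versions, sampling from about thirty minutes to three hours. The Parkin antibody already allows this. If only the GST mutant accumulates well, the apparent independence from catalysis comes from the tag, and I would expect the inhibitor to impair recruitment in neurons.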